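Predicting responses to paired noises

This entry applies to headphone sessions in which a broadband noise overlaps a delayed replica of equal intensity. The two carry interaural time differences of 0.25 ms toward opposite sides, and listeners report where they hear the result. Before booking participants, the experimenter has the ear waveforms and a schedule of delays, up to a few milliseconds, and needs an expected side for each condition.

1. Calculate lead-side gain 2|cos(πf(D+T))| and lag-side gain 2|cos(πf(D−T))| for delay D and interaural difference T. Cover every frequency f, because one band can mislead.
2. Choose the lag when D equals T, since all level differences then point its way.
3. Choose the lead at longer delays where they alternate, even if 500–750 Hz strongly disagrees. Neutral long-term phase hides an ongoing lead advantage, plausibly from listeners emphasizing rising envelopes within bands.
4. Pilot delays between 0.25 and 0.5 ms, because the crossover is uncertain.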